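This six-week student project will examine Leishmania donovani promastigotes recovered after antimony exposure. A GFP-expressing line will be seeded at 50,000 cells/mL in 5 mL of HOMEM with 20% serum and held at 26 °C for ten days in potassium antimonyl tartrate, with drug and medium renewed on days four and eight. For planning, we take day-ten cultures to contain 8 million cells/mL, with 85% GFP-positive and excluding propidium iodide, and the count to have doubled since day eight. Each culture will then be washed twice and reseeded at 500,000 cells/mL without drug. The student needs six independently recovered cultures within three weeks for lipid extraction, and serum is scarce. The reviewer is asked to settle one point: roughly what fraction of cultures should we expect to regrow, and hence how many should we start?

The natural worry is that cells surviving ten days of antimony are mostly damaged or dormant, so that only some cultures recover. Your planning figures let us test that. Going from 50,000 to 8 million cells/mL is a 160-fold rise, or a little over seven net doublings with the drug present. Harsher exposure would select more strongly and might leave too few survivors to restart a culture, but yours permits substantial growth.

Could that growth have come early, before the drug took hold? The count doubled after day eight, when fresh drug was added, so the population is still dividing at the end. That renewal also makes exhausted drug a poor explanation. GFP can linger in dying cells, and propidium iodide exclusion does not prove the ability to divide, but the rising count supplies the evidence those markers lack. One doubling in two days is slow, which could reflect drug pressure or increasing density, and reseeding relieves both.

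Dilution helps by restoring nutrients, though very sparse promastigotes can struggle. You would be reseeding about 425,000 apparently viable cells/mL, more than eight times the density from which they grew under drug. Even a large washing loss would leave plenty, since each 5 mL culture holds 40 million cells. Two washes should make carryover minor, and dependence on antimony is implausible after so short an exposure.

That leaves time. Suppose the cells keep doubling only every two days. Four doublings would bring them back to 8 million/mL in eight days, or day eighteen overall, which fits your three weeks even if the exposure counts towards them. They will probably grow faster without drug.

I would therefore expect essentially all cultures to regrow, roughly 95% or more, and I am confident of that provided your day-ten figures hold. The percentage is a judgement, with the small shortfall allowing for contamination or a handling accident. Start seven independent cultures, the six you need and one spare, and save the remaining serum for growing them up for lipid extraction.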